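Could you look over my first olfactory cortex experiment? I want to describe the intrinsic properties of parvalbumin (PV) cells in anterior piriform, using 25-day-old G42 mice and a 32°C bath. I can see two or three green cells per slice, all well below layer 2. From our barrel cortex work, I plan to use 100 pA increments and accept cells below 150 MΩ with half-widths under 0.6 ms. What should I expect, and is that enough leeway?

Those criteria would reject most of your healthy green cells. When labeling is this scarce and deep, the line may be marking a different kind of neuron, and G42 in piriform does just that. Plan for about 450 MΩ, 1.0 ms half-widths and a maximum near 70 Hz, with intervals lengthening about fourfold during a train. These cells are not fast-spiking.

1. Map the labeling against PV staining or a PV-Cre reporter. Expect something like a quarter of the PV-Cre density, concentrated in deep layer 3 and the endopiriform area, although that fraction is tentative.
2. Drop both cutoffs and judge quality by seal, access resistance and stability. Calculate steps as ΔI = ΔV/R. Your first 100 pA step could already exceed rheobase, which is around 70 pA. Use 5–10 pA increments for passive measurements and about 10 pA approaching threshold. Digitizing at 20 kHz is adequate here, but go faster for fast-spiking controls.
3. Include green neocortical cells from the same slices. Normal narrow spikes there argue against damage or technique as the reason for broad ones in piriform.
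4. Collect piriform PV-Cre cells, which should be near 75 MΩ, 0.4 ms and 190 Hz. Pool the cells and tabulate resistance, time constant, rheobase, half-width, maximum rate, last/first interval ratio, sag at −50 pA and interval variability. Subtract each property's mean, divide by its standard deviation and run Ward's hierarchical clustering. A separate G42 cluster should not represent PV cells.
5. Stain for PV, because its expression in piriform G42 cells is unsettled. For your stated aim, make PV-Cre the main line, since nearly all its labeled cells there are PV-positive.

Treat these numbers as starting points. Individual cells vary widely, rheobase is only roughly known, and the evidence is limited to young mice, so repeat the controls if you move to adults.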